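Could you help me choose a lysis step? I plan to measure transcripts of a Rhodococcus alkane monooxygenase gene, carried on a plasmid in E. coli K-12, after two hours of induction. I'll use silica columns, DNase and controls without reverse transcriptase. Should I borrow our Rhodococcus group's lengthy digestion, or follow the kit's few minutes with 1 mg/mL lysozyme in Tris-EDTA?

Plasmid carryover is the obvious worry, but your DNase and controls cover that.

A stock enzyme dose in a Rhodococcus project did catch my eye, because an amount chosen for sensitive cells can do nothing visible to tougher ones. Rhodococcus itself can seem lysozyme-proof at kit strength, although 40 mg/mL for an hour at 37 °C, without detergent and followed by a column, reliably gives intact RNA.

That trap requires a cell harder to open than those the recipe was written for, and you have none. Only your gene comes from Rhodococcus. The envelope belongs to E. coli, whose outer membrane EDTA loosens and whose thin wall lysozyme readily digests. Follow the kit at 1 mg/mL.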